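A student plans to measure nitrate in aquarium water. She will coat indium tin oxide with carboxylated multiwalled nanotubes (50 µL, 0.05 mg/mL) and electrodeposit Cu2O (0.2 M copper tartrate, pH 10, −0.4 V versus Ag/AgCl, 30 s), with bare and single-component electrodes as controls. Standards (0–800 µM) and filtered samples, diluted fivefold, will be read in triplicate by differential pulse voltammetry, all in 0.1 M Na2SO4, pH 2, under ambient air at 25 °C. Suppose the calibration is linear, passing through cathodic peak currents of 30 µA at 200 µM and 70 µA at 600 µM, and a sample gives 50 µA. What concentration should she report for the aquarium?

The calibration slope is 40 µA over 400 µM, or 0.10 µA per µM, with an intercept of 10 µA. A current of 50 µA therefore corresponds to 400 µM in the cell, provided that the background and sensitivity are the same for sample and standards.

Dissolved oxygen is reduced at copper electrodes and adds cathodic current. However, all solutions share the same electrolyte, temperature and exposure to air, so its contribution is absorbed into the intercept. A 10% error would require a 4 µA mismatch, which is 40% of the entire background and unlikely after fivefold dilution.

Chloride and nitrite would not cancel, because only the sample contains them. Nitrite in an established tank is normally a few micromolar or less, negligible beside this much nitrate. Freshwater chloride would fall to roughly a few tenths of a millimolar, probably a minor influence. A marine tank would leave about 0.1 M and would call for standard addition.

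Cu2O can also dissolve or convert to copper at pH 2, changing the sensitivity between readings. Cathodic scanning favours metallic copper, which itself reduces nitrate, and severe continuing loss would be hard to reconcile with a linear calibration. Rereading one standard after the sample would reveal any drift.

Allowing for the fivefold dilution, she should report 2.0 mM nitrate in the aquarium, equivalent to about 124 mg/L as nitrate or 28 mg/L as nitrate nitrogen.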